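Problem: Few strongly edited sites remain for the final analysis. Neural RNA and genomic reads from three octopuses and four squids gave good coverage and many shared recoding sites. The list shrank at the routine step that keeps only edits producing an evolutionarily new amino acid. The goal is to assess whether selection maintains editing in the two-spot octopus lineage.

Remove that filter. Restoration reveals that G was previously tolerable, leaving compensation unproven.

Recount ancestral sites without two-spot octopus data: N recoding and S synonymous above 10% editing, Nw and Sw below 5%. Taking weak sites as A-preferring, useless editability implies at least NG = N − S × Nw/Sw G-preferring sites. Apply the background synonymous A-to-G rate to NG and the nonsynonymous rate to N − NG. Observed substitutions significantly below the sum suggest some sites are adaptive.

Disagreement between labs over coleoid replacement rates is unresolved, so check species selection and ancestral calling requirements independently.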